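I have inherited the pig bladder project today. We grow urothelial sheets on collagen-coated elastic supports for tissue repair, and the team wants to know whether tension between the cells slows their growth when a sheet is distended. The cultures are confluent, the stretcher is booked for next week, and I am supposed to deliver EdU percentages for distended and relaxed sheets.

I should compare distended and relaxed sheets with focal adhesion kinase (FAK) inhibited in both, from two hours before stretch through labeling, alongside vehicle pairs. Stretching the support can activate growth-promoting FAK even where focal adhesions are scarcely visible, hiding a junctional slowdown. I will divide distended by relaxed EdU fractions. If that ratio falls below one with inhibitor, and α-catenin knockdown under the same inhibitor restores it while control knockdown does not, junctions are implicated. Results elsewhere are mixed, so I must check the direction and FAK phosphorylation in urothelium myself.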